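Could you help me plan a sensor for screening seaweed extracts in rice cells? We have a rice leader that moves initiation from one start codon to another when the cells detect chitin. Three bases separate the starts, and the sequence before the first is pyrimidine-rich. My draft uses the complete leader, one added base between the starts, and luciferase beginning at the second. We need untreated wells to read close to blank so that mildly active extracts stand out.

Before ordering it, put a strong, adenine-rich Kozak context with a purine at −3 before the first start, and also lengthen the gap by 15 nucleotides. Keep your added base, giving 19 in total. As drafted, untreated wells will probably emit light, because shifting the frame cannot stop ribosomes from scanning through to luciferase. Neither context nor spacing is reliable alone, and elicitor-driven bypass can withstand the pair. This design is supported by just one leader, so check mock and chitin wells against untransformed rice cells before screening extracts.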